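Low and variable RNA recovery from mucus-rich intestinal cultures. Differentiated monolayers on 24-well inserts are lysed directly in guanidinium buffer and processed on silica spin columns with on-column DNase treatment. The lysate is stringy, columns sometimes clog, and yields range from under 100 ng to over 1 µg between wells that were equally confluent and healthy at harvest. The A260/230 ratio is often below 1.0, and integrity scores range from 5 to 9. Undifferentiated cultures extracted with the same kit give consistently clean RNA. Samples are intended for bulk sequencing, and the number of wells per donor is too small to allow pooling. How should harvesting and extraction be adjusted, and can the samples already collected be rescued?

Mucus is most likely clogging the columns and trapping guanidinium, so remove it before binding.

- Aspirate loose mucus, rinse once with cold PBS and lyse immediately in 500 µL to 1 mL TRIzol.
- Homogenise thoroughly, clear at 12,000 g for ten minutes, then extract with chloroform. Load the aqueous phase with ethanol onto a column, keeping the DNase step and adding an extra wash.
- To avoid phenol, double the lysis buffer, add 1% beta-mercaptoethanol and use a shredder column.

Many existing samples should be usable. Re-extract stored lysates with TRIzol LS. Quantify eluates fluorometrically and bead-clean only those with enough to spare, since low A260/230 alone rarely prevents sequencing. Degradation is irreversible, but samples with DV200 above about 50% suit a low-input, rRNA-depletion library. Use that preparation for every sample.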